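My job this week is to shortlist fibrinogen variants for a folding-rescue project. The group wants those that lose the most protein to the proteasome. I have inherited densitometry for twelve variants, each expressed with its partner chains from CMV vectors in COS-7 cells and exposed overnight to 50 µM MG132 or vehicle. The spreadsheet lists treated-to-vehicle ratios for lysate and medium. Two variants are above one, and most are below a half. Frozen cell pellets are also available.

I could sort by ratio, but that would treat synthesis as fixed. CMV gives no such assurance. A night at this dose can deplete transgene mRNA enough to cut protein severalfold in both fractions, so I might discard excellent candidates. MG132 can also boost CMV expression, which makes the two high ratios uncertain too. The evidence for suppression is slim, so I need our own measurements.

I will start by extracting RNA from the pellets, treating it with DNase, and running RT-qPCR alongside controls without reverse transcriptase. Once I know that the reference genes hold steady at equal input, I will put 2^(−ΔΔCt) beside each protein ratio. Wherever both have fallen, I will mark the variant unresolved.

For the actual ranking, I will test 1–10 µM over 2–8 hours and use the least exposure that builds up polyubiquitin without costing mRNA or viability. Then I will run short chases, summing lysate, medium and insoluble material. Variants whose loss slows most with both MG132 and epoxomicin will head the shortlist.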